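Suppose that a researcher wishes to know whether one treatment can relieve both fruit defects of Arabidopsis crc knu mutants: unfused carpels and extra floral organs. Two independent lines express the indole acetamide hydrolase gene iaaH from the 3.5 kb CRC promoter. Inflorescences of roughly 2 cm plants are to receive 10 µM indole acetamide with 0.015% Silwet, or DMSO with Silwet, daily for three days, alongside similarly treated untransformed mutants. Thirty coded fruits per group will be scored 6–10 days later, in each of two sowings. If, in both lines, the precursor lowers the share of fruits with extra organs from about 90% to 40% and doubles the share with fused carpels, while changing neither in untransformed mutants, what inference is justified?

The iaaH enzyme converts indole acetamide into auxin, so the treatment should raise auxin where the CRC promoter is active. The lack of response in untransformed mutants argues against an effect of the precursor alone, the vehicle controls account for solvent and surfactant, and two independent lines make an insertion effect unlikely.

The transgene could also act on the plant's own indole acetamide and shift the uninduced baseline. However, about 90% of fruits still have extra organs without the precursor, so any background rescue of that defect is slight. Moreover, treated and vehicle plants of each line share that activity, so it cannot explain the difference between them in either trait.

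A fall from 90% to 40% is large for thirty fruits per group, and the doubling of carpel fusion occurs in both lines. The justified inference is that one treatment, inducing auxin production in the CRC expression domain, partially relieves both defects, improving carpel fusion and floral meristem termination in crc knu mutants.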